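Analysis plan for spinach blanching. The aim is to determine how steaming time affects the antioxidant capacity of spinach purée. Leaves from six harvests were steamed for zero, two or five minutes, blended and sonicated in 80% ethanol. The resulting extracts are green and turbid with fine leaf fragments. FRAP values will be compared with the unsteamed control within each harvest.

Solids will be removed after colour development. Resuspended extract will undergo the full FRAP incubation, then be passed through 0.22 μm nylon and read immediately, with identical timing and handling for standards and blanks. Centrifuging or filtering beforehand could discard reductants held in leaf fragments, and a loss that varies with steaming would masquerade as a treatment effect. Because this reasoning is extrapolated from juice, unsteamed and five-minute extracts will also be clarified first, and the shortfall reported as 100 × (1 − clarified-first value/reacted-first value).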